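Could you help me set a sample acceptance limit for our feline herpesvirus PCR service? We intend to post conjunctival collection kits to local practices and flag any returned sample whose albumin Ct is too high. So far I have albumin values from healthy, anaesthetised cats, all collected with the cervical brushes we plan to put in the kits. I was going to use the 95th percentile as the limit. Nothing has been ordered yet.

Put small flocked swabs in the kits, and derive the limit from those. Healthy feline conjunctiva gives up about five times more host DNA to a soft swab than to a cervical brush, even under anaesthesia, so the rougher tool is no guarantee of a richer sample. Your present baseline probably sits two to three cycles late, and a limit based on it would treat poor recovery as normal.

Because this is known for very few products, confirm it first. Use both devices on each healthy, test-negative cat, randomising the eyes, and reproduce your postal delay and extraction. Run duplicate albumin reactions with standards, and check that a tenfold dilution costs about 3.3 cycles. Take brush minus swab Ct per cat, inspect for normality and perform a paired t-test. Raising (1 + efficiency) to the mean difference gives the fold gain.

Next, calculate a provisional percentile using only the chosen device. Revisit it with clinical submissions, since inflammatory cells contribute albumin DNA too. Passing the limit shows that host material arrived, while sensitivity for herpesvirus must be established in infected cats.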